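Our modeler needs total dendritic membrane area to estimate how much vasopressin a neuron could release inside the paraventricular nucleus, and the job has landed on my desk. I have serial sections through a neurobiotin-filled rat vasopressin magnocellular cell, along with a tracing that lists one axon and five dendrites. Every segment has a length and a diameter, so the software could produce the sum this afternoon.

I should reclassify all six processes by their full course before summing anything. Such neurons can send several axon-like processes from the soma and proximal dendrites, and any counted as dendrite would inflate the release estimate. A pituitary-bound route, long untapering course, profuse thin beaded branching or vesicular glutamate transporter 2 labeling takes a process out of the dendritic total. Where fibers fade at myelinated tracts, I will look farther along. I will tally independent axons, collaterals and doubtful beaded twigs separately, then supply the area with and without those twigs.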